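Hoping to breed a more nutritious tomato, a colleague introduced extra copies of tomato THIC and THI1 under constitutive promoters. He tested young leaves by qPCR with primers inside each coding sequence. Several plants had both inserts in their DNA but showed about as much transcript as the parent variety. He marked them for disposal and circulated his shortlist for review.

Keep those plants until you have measured their transgene transcripts and individual B1 vitamers. Your primers add native and introduced messages together, so a fall in one can conceal the other. In Arabidopsis seedlings with both transgenes, totals can remain near wild type while free thiamin increases more than tenfold. Reduced native expression is the apparent cause, even for THI1, which lacks the riboswitch that represses THIC.

Design primers for a transcribed region unique to each cassette, verify that the parent gives no signal, and calibrate to a weak confirmed expressor. Do not subtract these values from totals, as the scales differ. From tissue collected at the same hour, measure free thiamin, thiamin monophosphate and thiamin pyrophosphate by LC–MS/MS. Report each alongside their molar sum, since a large gain in free thiamin can mean a modest gain overall.

The evidence for compensation is indirect and may not extend to tomato. Test it with primers in native-only untranslated regions, and analyze fruit before making any nutritional claim.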